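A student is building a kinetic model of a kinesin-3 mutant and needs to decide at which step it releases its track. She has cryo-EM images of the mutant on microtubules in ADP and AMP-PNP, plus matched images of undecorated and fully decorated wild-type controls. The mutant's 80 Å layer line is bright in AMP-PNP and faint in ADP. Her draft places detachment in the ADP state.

**1. Does the faint line justify her detachment step?**

No. Intensity follows roughly f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. A full coat displaced by 15 Å therefore resembles a rigid half coat. Nor does ADP guarantee release, since mutations can uncouple affinity from nucleotide state.

**2. What should she measure before writing the model?**

She needs the density outside the wall. She should align and sum segments without favoring decorated ones, average along the axis, and scale to tubulin at matched defocus and protofilament number. Integrating a band wide enough for blurred heads gives M, and (M − M_bare)/(M_saturated − M_bare) estimates coverage. This score still needs validating against her controls and may overlook highly mobile heads, so she should also run co-sedimentation in the same ADP buffer, with and without microtubules.

**3. How would the outcome change her scheme?**

Plentiful density with a faint line calls for an attached, disordered ADP state. Scant density together with little microtubule-dependent pelleting supports the release step she drafted.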